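See no inward current, and you might decide that no calcium enters a heart cell's sodium channels. But the abundant caesium in your pipette, there to block potassium channels, leaks outward through those sodium channels and can hide the calcium coming in.

Or take mass spectrometry, where ammonium acetate is supposedly just a buffer. Raise its concentration and it screens the attraction between a disordered protein's oppositely charged ends, so the chain opens. In both cases, a plentiful helper does a second job.

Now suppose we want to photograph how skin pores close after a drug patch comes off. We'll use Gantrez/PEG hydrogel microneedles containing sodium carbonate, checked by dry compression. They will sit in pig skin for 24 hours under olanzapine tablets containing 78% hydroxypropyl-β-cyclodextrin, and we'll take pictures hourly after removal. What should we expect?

Most of that tablet is a helper, and at such abundance minor chemistry can matter. The cyclodextrin is our caesium or our buffer, and the soaking gel is our channel or protein. The mechanisms differ, so analogy only tells us where to look. If the gel weakens, we could photograph plugged pores and call them slow to close.

And these needles do shed tips under such tablets by 24 hours, despite passing dry tests. Why is unproven. Glucose tablets spare them but deliver no detectable olanzapine, so whereas you can replace caesium, here you should replace the gel. Use PVA/PVP crosslinked with citric acid, which survives these tablets. Try gel and tablet together in skin for the full day, beside a glucose control, and inspect both array and site under magnification before wiping.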